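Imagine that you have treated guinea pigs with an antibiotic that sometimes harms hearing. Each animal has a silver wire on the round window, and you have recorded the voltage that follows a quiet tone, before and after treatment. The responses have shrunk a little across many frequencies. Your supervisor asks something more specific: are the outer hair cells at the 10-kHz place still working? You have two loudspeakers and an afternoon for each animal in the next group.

That voltage pools cells over a long stretch of cochlea, so you need to single some out. Play a 30 dB SPL probe, add a 55 dB SPL suppressor from the other speaker, and subtract the complex probe-frequency amplitudes, alone minus paired. This residual comes from the cells the suppressor saturated.

Now, where do the tones go? You will want to put both near 10 kHz. But phase turns rapidly at the probe's peak, and the currents there largely cancel. Keep the suppressor at 10 kHz and drop the probe to about 4.8 kHz. The same cells now respond nearly in step. Remember that the result belongs to 10 kHz, although you read it at 4.8.

In chinchillas, with a 4-kHz probe, expect close spacing to leave a residual about 18 dB below the whole response, and octave spacing about 8 dB below. That is a tenfold difference in averaging. Those figures are unconfirmed for guinea pigs, so pilot both spacings, and require a baseline 6 dB above noise before giving the drug.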